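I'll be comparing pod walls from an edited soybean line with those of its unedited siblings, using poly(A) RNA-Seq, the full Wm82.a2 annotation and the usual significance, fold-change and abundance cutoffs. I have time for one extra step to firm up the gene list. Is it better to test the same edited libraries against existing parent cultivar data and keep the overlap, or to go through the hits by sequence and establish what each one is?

Best answer: Both comparisons would use the same reference and the same libraries on one side. Agreement can't expose a fault that the two have in common. In particular, if a reference splits one contaminating signal among many names, any sample set with an unusual amount of it can produce the same batch of hits against every control.

Wm82.a2 does this with rRNA, because dozens of its gene models are stretches of ribosomal DNA. Suppose your edited libraries are low in rRNA, as might happen during extraction. Those models could clear your cutoffs in both comparisons, making up perhaps a quarter to a third of each lower list. The overlap would retain them, and you would call them your most reproducibly repressed genes.

So go through the sequences. Align the models to nuclear and organellar rRNAs, begin with a threshold near 90% identity over 100 bases, and inspect marginal matches. Record how many hits in each direction are rDNA, then repeat normalization and testing with all flagged models excluded. Finally, see whether any surviving hit follows the libraries' rRNA fraction within a group. Hold those back for inspection, since they may be missed rDNA models or effects of library preparation.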